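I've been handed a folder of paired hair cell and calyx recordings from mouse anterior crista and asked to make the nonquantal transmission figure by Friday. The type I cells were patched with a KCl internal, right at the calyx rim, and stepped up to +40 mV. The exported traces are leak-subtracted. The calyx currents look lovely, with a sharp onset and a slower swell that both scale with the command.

That KCl tip sat right beside the calyx. If it came unsealed, each depolarization would eject potassium and fake both components, and leak subtraction would hide the failure. I need the raw hair cell traces for these exact sweeps, and I'll keep only those with membrane capacity transients and voltage-gated currents. For supporting evidence of artifact, I'll look for equal on and off jumps in the calyx, and a slow time constant within about 10% of its own +10 mV step response. Without the raw presynaptic records, I won't claim transmission.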